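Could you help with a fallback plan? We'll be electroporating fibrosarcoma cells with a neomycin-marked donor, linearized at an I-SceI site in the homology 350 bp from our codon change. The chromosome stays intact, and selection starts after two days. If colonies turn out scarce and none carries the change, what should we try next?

Look first at when the ends are made. DNA opened in advance has to survive delivery in that state, and probably some is degraded before it can recombine. Your digest, though meant to help, may be costing you colonies, and simply repeating on a larger scale could waste weeks.

Have the cells do the cutting. In a fibrosarcoma line this gives nearly three times as many resistant colonies, with around one per thousand targeted, whereas pre-cutting may give no targeted clones. Use 10 micrograms of circular donor plus about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL.

Also shift the site to about 1 kb from the codon, keeping homology on either side. The evidence is slim, but expect most targeted clones to lose the change at your present spacing, and most to keep it near 1.2 kb. Check both junctions, then sequence the codon.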